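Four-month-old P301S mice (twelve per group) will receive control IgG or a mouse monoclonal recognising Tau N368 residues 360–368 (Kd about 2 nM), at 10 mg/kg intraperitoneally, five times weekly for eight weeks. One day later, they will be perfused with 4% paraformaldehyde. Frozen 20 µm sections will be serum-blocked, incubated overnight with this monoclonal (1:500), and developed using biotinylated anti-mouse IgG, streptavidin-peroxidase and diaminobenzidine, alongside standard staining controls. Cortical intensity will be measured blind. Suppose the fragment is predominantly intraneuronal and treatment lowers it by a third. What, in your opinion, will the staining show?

I expect weaker neuronal staining in the treated cortex, reflecting the real loss of fragment. The fall should be in the region of a third above background, although diaminobenzidine intensity is only semiquantitative.

Because the same monoclonal is used for treatment and staining, it is natural to ask whether injected antibody could occupy the epitope and make the remaining fragment look cleared. For that to matter, it would have to cover a substantial share of the fragment and also escape detection.

The first condition is unlikely. Brain antibody concentrations are roughly a thousandth of those in plasma. With this heavy dosing, that could reach the nanomolar range and allow binding to extracellular fragment, but most of the target is inside neurons, where antibody access is much poorer. Perfusion also clears most of the circulating antibody before sectioning exposes the cell interiors.

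The second condition fails because of the detection method. The biotinylated secondary recognises mouse IgG, whether it arrived by injection or during the overnight incubation. Fragment already carrying the therapeutic antibody should therefore still produce signal.

The secondary will also give some background from other mouse IgG in the tissue, but both groups receive the same dose, and the standard no-primary controls will show its extent. Blinded comparison of twelve mice per group is a reasonable way to measure the reduction, and lighter staining can be read as less Tau N368.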